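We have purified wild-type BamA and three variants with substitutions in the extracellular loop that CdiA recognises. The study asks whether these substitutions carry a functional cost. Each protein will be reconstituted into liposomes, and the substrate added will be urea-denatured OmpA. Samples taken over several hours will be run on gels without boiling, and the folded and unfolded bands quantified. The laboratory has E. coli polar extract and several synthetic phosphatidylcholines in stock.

The usual first choice would be E. coli polar extract, and we will use it. It supports BamA-catalysed folding while keeping spontaneous barrel insertion slow, which makes the catalyst's contribution easy to see.

That choice causes trouble when the measured event is CdiA insertion and self-cleavage. CdiA appears to use BamA as a docking site without its gating action, and it fails to cleave in extract, so such assays should start in DMPC. Here, although the substitutions lie in a CdiA-binding loop, the substrate is OmpA. We are measuring BamA's own folding activity, so the precedent for extract applies directly.

We will reconstitute all four proteins at the same lipid-to-protein ratio, check that similar amounts are incorporated, and prepare empty vesicles in parallel. For each time point we will calculate folded/(folded + unfolded) from the unboiled samples, using a boiled sample to identify the unfolded band. We will then compare each variant's folding rate with the wild-type rate across independent reconstitutions, reporting the empty-vesicle time course alongside them.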